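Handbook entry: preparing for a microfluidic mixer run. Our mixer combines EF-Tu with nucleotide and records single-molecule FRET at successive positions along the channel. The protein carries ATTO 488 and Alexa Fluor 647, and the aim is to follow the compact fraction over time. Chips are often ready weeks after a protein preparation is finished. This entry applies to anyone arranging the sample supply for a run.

1. Label shortly before the run, and keep the protein unfrozen, dark and on ice. Even flash-freezing in 25% glycerol can create a population at efficiency 0.9–1 that resembles compact protein and distorts kinetic amplitudes.
2. Record fresh, GDP-equilibrated replicates, because mostly open protein exposes spurious high FRET.
3. Check each session and every thawed backup against them. The effect is unpredictable, and its frequency is unknown.
4. Relabel if the doubly labeled fraction above 0.9 rises beyond fresh variation. Filtering out those events would also remove real compact molecules.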